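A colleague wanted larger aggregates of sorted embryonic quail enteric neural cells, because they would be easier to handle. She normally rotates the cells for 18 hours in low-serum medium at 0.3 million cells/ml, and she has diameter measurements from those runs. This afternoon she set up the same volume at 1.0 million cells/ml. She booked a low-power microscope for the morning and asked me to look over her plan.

She should expect smaller aggregates, and far more of them. Extra collisions need not increase size, because an outer layer of poorly adhesive crest cells restricts growth. Nor does that layer fix the diameter, which tends to fall above roughly 0.5 million cells/ml. If the same share of cells is incorporated, number will rise faster than input. I advised starting at 20× phase contrast and tallying small or loose clusters separately. The evidence comes from one laboratory, so she should run her usual density alongside in several independent preparations.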